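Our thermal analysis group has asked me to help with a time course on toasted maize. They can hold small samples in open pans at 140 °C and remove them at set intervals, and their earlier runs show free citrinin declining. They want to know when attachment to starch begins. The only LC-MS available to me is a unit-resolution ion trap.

Filling the pans with methyl glucoside would save me a digestion at every time point. However, it can consume citrinin without giving detectable conjugates, so I could get a lovely decay curve that says nothing about attachment. I'll dry citrinin onto starch at 2 µg per mg, with separate pans for each component alone.

Each sample then gets water and heat-stable α-amylase, scaled from 2 mL and 100 µL per 100 mg, for 30 minutes at 95 °C. I'll precipitate with acetonitrile, spin and dilute before injecting.

What should the trap isolate? The intact glucose ester at 413 would probably be too faint. I want the products missing both water and CO₂, so I'll select positive ions 369.2 and 531.2, look for fragment 207.1, and sum the isomers eluting ahead of citrinin.

The structural evidence is thin, and I lack accurate mass. As a check, I'll heat 20 µg citrinin with 200 µg glucose at 160 °C for ten minutes. Substituting ¹³C₆-glucose should move 369 to 375. I'll report when conjugates first become detectable.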